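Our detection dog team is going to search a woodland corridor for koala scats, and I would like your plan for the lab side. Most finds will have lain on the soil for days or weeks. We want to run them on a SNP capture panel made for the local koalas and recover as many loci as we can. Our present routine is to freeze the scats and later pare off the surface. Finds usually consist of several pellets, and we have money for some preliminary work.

Spend that money comparing your routine with a buffer wash. For fresh koala pellets that never touched soil, washing before freezing cuts uncalled loci from about two thirds to about a sixth. Whether weathered scats benefit is unknown.

1. Split pellets from single deposits between the methods. Use real corridor finds, transported and stored as the survey's will be, because fresh ones would not answer your question.
2. Freeze and pare one set. Place each of the others intact in a 5 mL tube with 800 µL of PowerFecal Pro CD1, invert 10 times, discard the pellet and freeze the wash immediately at −20°C.
3. Within a month, begin the kit with the wash, incubating for one hour at 65°C and vortexing for seven minutes at top speed. Complete it, elute in 100 µL and concentrate to 50 µL.
4. Compare call rates, ignoring total yield, which includes plant and microbial DNA. Also check genotypes against another pellet from the same animal.

Adopt washing if it calls more loci and the genotypes agree. Otherwise, keep your routine.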